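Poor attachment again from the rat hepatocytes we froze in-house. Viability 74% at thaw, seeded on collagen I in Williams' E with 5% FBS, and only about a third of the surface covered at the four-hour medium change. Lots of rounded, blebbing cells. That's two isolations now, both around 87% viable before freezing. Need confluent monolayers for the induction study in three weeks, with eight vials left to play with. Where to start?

Start with a Percoll cleanup on one vial, and reserve commercial plateable cells or book a fresh isolation now. The likeliest problem is freezing injury: trypan blue misses many damaged hepatocytes, and dying cells obstruct attachment of the rest. Thaw handling comes next, then seeding density or coating.

- Thaw at 37 °C for about 90 seconds, until a sliver of ice remains, and pour into 40 to 50 mL of warm medium. Split in two and spin at 50 to 70 g for five minutes.
- Keep half as the control. Spin the other through 30 to 40% isotonic Percoll at 100 g for ten minutes and wash once, resuspending by rocking. Expect to lose a third or more.
- Seed both in 24-well plates at 0.3 and 0.4 million viable cells per well, with 10% FBS, insulin and 1 µM dexamethasone. Include bought collagen plates alongside your own if you coat them yourself.
- Shake crosswise rather than swirling, change the medium gently at four to six hours, and judge coverage again at 24 hours.

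If Percoll helps, dying cells were interfering. If only the bought plates work, replace your collagen. If coverage rises with density, seed more heavily, and if everything still blebs, the damage was probably done before thawing and won't be rescued.

Spend no more than two vials on this. If you reach 80% coverage and the yield from six will cover the study, go ahead, overlaying with 0.25 mg/mL Matrigel to maintain the monolayer. Otherwise switch to the backup by the end of this week, preferably fresh cells, which attach most reliably.

At the next isolation, plate some fresh, since poor attachment then implicates the isolation, often overdigestion. Freeze the rest promptly after Percoll at 5 to 10 million per mL in cold University of Wisconsin solution, adding DMSO gradually to 10%. Cool at about 1 °C per minute and move to nitrogen by the next morning. Passive containers can be well off that rate, so if you use one, log it beforehand with a probe in a dummy vial: −10 to −40 °C should take about 30 minutes.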